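How can a working transporter fail a transport test? Yeast stripped of its phosphate transporters is given a candidate and scored for growth. A weak candidate may produce no colonies, probably because importing some phosphate falls short of importing enough to live on. The readout sets a higher bar than the activity does.

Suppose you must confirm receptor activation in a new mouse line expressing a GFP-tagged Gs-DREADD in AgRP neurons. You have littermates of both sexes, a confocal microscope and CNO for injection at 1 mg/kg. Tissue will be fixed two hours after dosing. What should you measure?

You must choose a proxy, and any proxy with conditions of its own can hide success. With the customary c-fos stain, the correspondence would be:

- Phosphate uptake matches Gs signalling.
- Growth matches c-fos production.
- A dismissed transporter matches a needlessly abandoned mouse line.

Supplementary phosphorus can help the yeast test, but here the missing requirement is unknown, so use another readout.

Gs activation in AgRP neurons can phosphorylate CREB and cause days of feeding while c-fos stays apparently unchanged. Gq activation induces c-fos without detectably increasing phosphorylated CREB (pCREB). Immunostain pCREB and GFP in fed mice early in the light phase, against saline and reporter-only CNO controls. Pilot c-fos alongside, since the line is new, but plan validation and sample size around pCREB.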